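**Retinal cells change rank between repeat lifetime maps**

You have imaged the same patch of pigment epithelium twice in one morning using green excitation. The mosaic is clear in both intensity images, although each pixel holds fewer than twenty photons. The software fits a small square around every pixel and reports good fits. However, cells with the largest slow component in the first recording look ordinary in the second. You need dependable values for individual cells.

Most people first enlarge the kernel. That adds photons, but it mixes neighboring cells and, with least squares, can raise the long-lifetime fraction. Use the cell outlines to collect photons instead.

**Apply the fix.**

1. Draw a mask on the clearest channel. Keep any smoothing away from the decay data.
2. Register dimmer channels by their vessels and fluorescence patterns, and transfer the mask.
3. Discard partial cells and one-pixel borders, then add the raw histograms inside each outline.
4. Require 300 photons or more, and run a biexponential maximum likelihood fit. Report τm = a₁τ₁ + a₂τ₂, with amplitudes summing to one.
5. Convert each histogram h(t) to phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), using ω = 2πf for laser repetition rate f.
6. Compare cells by g and s. Individual amplitudes and component lifetimes remain unreliable after pooling, so reserve them for whole-image averages.

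**Expect the mean lifetime to rise.**

Pooled values generally exceed kernel values in dim retinal recordings. One untested explanation is that kernels catch too few late photons to define the slow decay, and dropping borders may contribute. Neither good χ² values nor a flat plot of lifetime against brightness rules out an offset. Never compare groups processed in different ways.

The evidence is limited and varies between laboratories, so process your recordings both ways and report the paired differences. Randomly discard photons until the cell histograms match kernel counts, then refit. A drop in τm supports the photon explanation. Try Bayesian fitting too, since the offset may change with the estimator.

**Confirm the repair.**

Check agreement between scan directions and between visits. Values should survive moving the mask by one pixel, but lose agreement when you turn it 90°. If disease has erased the outlines, consider pooling over regions.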